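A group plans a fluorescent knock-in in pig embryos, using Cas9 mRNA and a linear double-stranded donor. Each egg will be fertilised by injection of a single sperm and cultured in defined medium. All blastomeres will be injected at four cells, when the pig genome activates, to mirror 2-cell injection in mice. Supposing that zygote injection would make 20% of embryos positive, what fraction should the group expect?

Polyspermy, the familiar trouble with pig embryos, is excluded by using one sperm per egg. The doubtful step is the assumption that a shared milestone makes two species equally receptive. An event can accompany a favourable period in one organism without causing it, and then following that event into another organism need not bring any benefit.

Here the milestone is genome activation. It invites the group to assume a per-cell success rate p of at least 0.2, so that four independent cells give 1 − (1 − p)^4, or at least 59% positive embryos. But p need not hold steady. If it fell to 0.03, only about 11% would be positive, despite four times as many injections. No figure can therefore be predicted, and the optimistic one could leave the project badly short.

Cynomolgus embryos give grounds for this suspicion. They yield the most knock-ins as zygotes, far fewer at two cells and the fewest at four, even with every blastomere injected. The evidence is limited and the cause unknown, so pigs need their own check.

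The group should default to zygote injection, and accept the 4-cell schedule only if it gives more positive blastocysts per injected embryo across at least three split collections. A better-supported route to higher yield is transient POLQ knockdown, which helps in mice and monkeys. It can be tested in pig zygotes by adding CasRx mRNA at 100 ng/µl and three or four porcine POLQ guides at 50 ng/µl each, with control guides for comparison.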